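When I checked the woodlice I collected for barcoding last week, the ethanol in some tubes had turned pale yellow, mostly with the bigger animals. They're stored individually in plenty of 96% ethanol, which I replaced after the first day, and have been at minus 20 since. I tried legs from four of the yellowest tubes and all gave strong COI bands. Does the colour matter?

No, the colour doesn't matter here. Ethanol draws pigments and some fats out of woodlice, and bigger animals release more. Your storage is good, and strong COI bands from the yellowest tubes show that the DNA is amplifying well.

Keep them tightly capped at minus 20 and carry on with the rest, using legs as you have been. There's no need to change the ethanol again for the colour alone.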